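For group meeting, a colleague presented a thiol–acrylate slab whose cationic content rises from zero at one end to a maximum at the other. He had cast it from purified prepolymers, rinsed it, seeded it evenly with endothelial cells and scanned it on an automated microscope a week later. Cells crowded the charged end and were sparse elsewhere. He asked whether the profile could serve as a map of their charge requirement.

The profile cannot show that yet. A rinsed slab may retain residues that hinder attachment everywhere except where strong charge compensates. He should dialyze cured slabs in excess water for several days, changing it daily, then disinfect, wash and equilibrate them. These should be seeded together with rinsed slabs and slabs that were disinfected without dialysis. For each, he should divide charged-end density by neutral-end density. If the neutral end fills in and the ratio approaches one, the cells do not need charge. The mechanism is unproven and endothelial cells may differ, so this comparison must decide.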